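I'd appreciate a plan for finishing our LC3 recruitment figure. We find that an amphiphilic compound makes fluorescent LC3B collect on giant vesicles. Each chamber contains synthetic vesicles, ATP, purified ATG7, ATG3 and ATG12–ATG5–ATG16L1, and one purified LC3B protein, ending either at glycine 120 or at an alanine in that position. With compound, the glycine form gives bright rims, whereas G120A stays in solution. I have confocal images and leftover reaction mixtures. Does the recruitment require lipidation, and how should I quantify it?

A quick verdict from a diffuse G120A signal can wrongly declare lipidation essential when the experiment uses wild-type cells. Those cells supply unlabeled, lipidated LC3 that may take the mutant's place, which is why both reporters should then be tested in ATG5 knockouts. Your chambers contain purified components and just one LC3B protein each. No lipidated LC3 is present to compete with the mutant, so the direct comparison is valid.

1. Confirm that the two proteins are intact, soluble and used at the same concentration. Correct for any difference in their brightness.
2. Prepare four conditions by giving each protein vehicle or compound. Use one vesicle batch and one enzyme mixture within each repeat, and hold incubation time constant.
3. Image all chambers with identical settings, avoiding saturation. Select vesicles using a membrane dye or transmitted light, so that those without LC3B are counted too.
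4. For each vesicle, subtract the nearby solution intensity from the rim intensity. Average these values within each chamber.
5. Calculate recruitment for each protein as the compound mean minus the vehicle mean. Compare the two across independent vesicle preparations, treating each preparation as one replicate.
6. Run the leftover mixtures on a gel that resolves lipidated LC3B. The lipidated species should accompany bright rims and be absent from the G120A reactions.
7. Include the routine control without ATP. Loss of rims from the glycine form ties the signal to the conjugation reaction.

If these ordinary checks agree with your images, report that the compound recruits LC3B to these vesicles in a lipidation-dependent manner. State the lipid composition and protein concentrations, since the conclusion applies to this reconstituted system. You need no knockout cells to complete the figure.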